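Why should head size affect a brain scan's verdict? Dopamine transporter scans are often scaled to a template and scored from a fixed number of the brightest voxels. Scaling leaves small heads with an oversized target region, so only its bright core is sampled, and binding reads high.

Likewise, a wheat leaf has one water content, yet some reflectance indices call its underside wetter, probably because structure or composition also affects the infrared light returned. Both scores respond to something besides their advertised property.

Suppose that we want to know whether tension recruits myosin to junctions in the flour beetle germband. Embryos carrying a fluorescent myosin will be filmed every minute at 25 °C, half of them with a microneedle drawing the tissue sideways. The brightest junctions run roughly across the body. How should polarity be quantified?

The treatment moves the structures being measured. Any score sensitive to their arrangement will favour the better-arranged group. Here alignment corresponds to head size or leaf face, and a score referred to the body axis could credit the needle with recruitment that never happened.

In fly embryos, a pull can turn myosin-rich junctions towards an axis and raise projected polarity without adding myosin. Laboratories report mixed results, and in beetles this is only a suspicion, so plot junction orientation in both groups. For each cell and frame, fit I(θ) = m + a·cos2θ + b·sin2θ, where I is junction intensity and θ is its angle from the long axis. Calculate A = √(a² + b²) before averaging. Test recruitment with A and its rate of change, using embryos as replicates, and analyse alignment separately.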